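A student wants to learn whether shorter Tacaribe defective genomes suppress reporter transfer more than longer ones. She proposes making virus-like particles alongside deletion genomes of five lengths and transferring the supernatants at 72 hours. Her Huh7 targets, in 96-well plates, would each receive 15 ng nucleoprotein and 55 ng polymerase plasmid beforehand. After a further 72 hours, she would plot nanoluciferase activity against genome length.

**Would a flat plot show that length is irrelevant?**

No. These helper amounts largely hide deletion genome interference, even when supernatants contain less minigenome.

**What should she change?**

She should add untransfected targets as her main readout and accept their considerably lower brightness.

**How does she know they are bright enough?**

Deletion-free supernatant, tested neat, 1:3, 1:10 and 1:30, should give correspondingly declining signals, clearly above carried-over enzyme and background from polymerase-free producers. When it does, she should plot the untransfected readings against length.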